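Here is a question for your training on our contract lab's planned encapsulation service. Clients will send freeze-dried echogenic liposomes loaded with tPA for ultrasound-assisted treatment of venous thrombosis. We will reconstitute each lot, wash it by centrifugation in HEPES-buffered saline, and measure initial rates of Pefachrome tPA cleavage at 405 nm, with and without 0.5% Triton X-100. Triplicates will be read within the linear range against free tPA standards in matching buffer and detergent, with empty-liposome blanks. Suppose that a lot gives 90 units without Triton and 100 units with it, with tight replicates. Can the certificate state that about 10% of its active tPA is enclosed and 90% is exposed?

The subtraction treats the 90 units as enzyme outside the liposomes and the extra 10 as enzyme inside. Detergent effects on tPA are covered by the matched standards, scattering by the empty-liposome blanks, and substrate depletion by the linear initial rates. Tight replicates can resolve a 10-unit difference reasonably well. What remains is the assumption that substrate cannot reach enclosed enzyme.

Pefachrome tPA is a charged peptide of roughly 600 daltons and should cross an intact bilayer slowly. These liposomes, however, have been freeze-dried and rehydrated, and their echogenicity depends on trapped gas associated with disrupted lipid structure. A defect two nanometres wide would admit the substrate while retaining tPA, which is about a hundred times heavier.

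Very few such defects would be needed. A vesicle one micrometre across holds about 0.5 cubic micrometres. With a substrate diffusion coefficient near 300 square micrometres per second, one such pore through a five-nanometre membrane exchanges about 0.2 cubic micrometres per second. Even allowing tenfold hindrance, the interior fills in around half a minute, within an assay lasting minutes. Enclosed tPA could then contribute much of the detergent-free rate while giving linear, reproducible traces, although experimental results on this differ between labs.

Whether such defects persist in these lots is unknown. Washing removes free enzyme, but leaves both surface-bound tPA and tPA inside permeable vesicles. A mostly surface-loaded lot and a mostly enclosed lot could therefore both give 90 and 100 units.

The proposed certificate thus risks seriously understating encapsulation, and should report only that 90% of the detergent-treated activity is measurable without detergent. Assigning location requires a protection assay with a protein-sized inhibitor such as PAI-1, shown to suppress free tPA and washed away before Triton is added.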